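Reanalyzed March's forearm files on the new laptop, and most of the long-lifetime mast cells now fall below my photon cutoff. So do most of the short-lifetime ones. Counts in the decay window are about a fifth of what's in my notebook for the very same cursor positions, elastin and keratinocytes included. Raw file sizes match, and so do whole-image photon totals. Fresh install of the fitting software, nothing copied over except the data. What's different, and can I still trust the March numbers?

The fresh install has almost certainly reset your spatial binning. The decay window shows photons summed over the pixels around the cursor, so a smaller bin lowers counts in every structure while leaving whole-image totals unchanged. A drop from 7 × 7 to 3 × 3 gives 9/49, or about a fifth. In SPCImage, that corresponds to changing the bin setting from 3 to 1.

Open one file, return to a recorded cursor position, and increase the binning until the counts match your notebook. If no setting matches, check the bin shape, the time range, and whether the readout shows peak or total counts. The old computer or a saved March analysis may still hold the original settings.

The March numbers should be sound, since the raw data are intact and your cutoff was applied to the binned decays you actually fitted. Restore the binning rather than lowering the cutoff, which would admit noisier fits. The instrument response, shift, offset, threshold, number of components and fit method may also have reset, so check those and refit five to ten cells from both groups. If the lifetimes agree within a few percent, carry on, and save the settings and software version alongside the data.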